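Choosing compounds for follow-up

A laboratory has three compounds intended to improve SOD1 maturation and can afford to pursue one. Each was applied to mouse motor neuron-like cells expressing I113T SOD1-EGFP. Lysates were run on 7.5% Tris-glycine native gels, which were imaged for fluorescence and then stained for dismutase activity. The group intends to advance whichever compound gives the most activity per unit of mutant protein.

A ranking from these gels could reward a compound that never helped the mutant. Endogenous mouse SOD1 migrates too close to SOD1-EGFP for accurate densitometry, contributing clearing without fluorescence. A compound could therefore raise the ratio by activating the host enzyme, or simply by lowering fusion expression. The fluorescence scan would reveal no overlap.

The essential change is to repeat the comparison with SOD1-tdTomato, which separates sufficiently. EGFP remains useful for imaging and denaturing immunoblots.

1. Transfect tdTomato fusions of wild type, I113T and inactive G85R, and retain untransfected cells. After six hours, pool and replate each construct's cells to equalize transfection across treatments.
2. Apply the compounds and vehicle. Include wild type with 0.5 µM CuATSM as a positive control.
3. About 48 hours after transfection, lyse in cold 100 mM Tris, pH 7.5, containing 0.1% Triton X-100 and protease inhibitors. Clear the lysates.
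4. Choose a loading from a dilution series in which both signals are linear.
5. Use a native 4.5% stacking and 7.5% resolving gel, both at pH 8.8. Run at 4°C, at 60 V for 30 minutes and then 125 V for 2.5 hours.
6. Record fluorescence, stain that gel with NBT/riboflavin, and align the images.
7. Inspect the untransfected and G85R lanes. If either clears at a fusion position, change the gel percentage or run length. This check matters because support for the tag choice is qualitative and limited to one cell line and gel system.
8. Locate monomers, dimers and oligomers, since dimers alone may miss most of a mutant.
9. Divide background-subtracted fusion clearing by corresponding fluorescence, excluding the host band and using the same species throughout. Normalize to vehicle-treated wild type on that gel, and report dimer fraction separately.

Rank compounds by their improvement over vehicle-treated I113T. The values describe activity per soluble fusion, which depends on copper loading, and do not establish a change in intrinsic catalysis.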